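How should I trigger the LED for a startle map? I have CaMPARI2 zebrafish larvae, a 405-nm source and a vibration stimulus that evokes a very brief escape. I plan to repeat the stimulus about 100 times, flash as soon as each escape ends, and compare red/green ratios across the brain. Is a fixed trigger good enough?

A fixed trigger works, but set it later. Start a 250-ms flash about 500-750 ms after each vibration, with 750 ms as your first choice. Although the escape is long over, CaMPARI2's readiness to convert takes time to build. Flashing at around 250 ms therefore tends to give fainter labeling that varies more between fish.

Experience elsewhere is mixed, so check on your rig. Compare 250, 500, 750 and 1,000 ms in roughly ten larvae each, and keep whichever onset enriches your preselected regions strongly and reliably.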